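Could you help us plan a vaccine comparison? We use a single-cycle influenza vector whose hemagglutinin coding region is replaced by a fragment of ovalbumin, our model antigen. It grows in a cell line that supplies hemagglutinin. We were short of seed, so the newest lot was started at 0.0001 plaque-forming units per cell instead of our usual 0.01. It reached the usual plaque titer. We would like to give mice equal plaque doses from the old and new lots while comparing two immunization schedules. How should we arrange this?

Your antigen sits on a segment that the vector no longer needs in those cells. Since they provide hemagglutinin, particles without the ovalbumin segment may still form plaques. At 0.0001, early infections mostly involve lone particles, so such lineages could expand without co-infection restoring the segment. Equal plaque doses might then deliver quite unequal amounts of antigen.

Test function first. Infect non-complementing cells with dilutions of each lot, stain for antigen and viral nucleoprotein, and compare the fraction of infected cells expressing antigen. Keep doses low, because co-infection hides incomplete particles.

Then measure antigen-segment RNA in released particles by replicate RT-qPCR and divide it by the mean of segments 5 and 8. If those two agree but the ratio is reduced, suspect loss. Check for new deletions by RT-PCR as well.

If the new lot is weaker, screen tenfold inoculum steps from 0.1 to 0.0001, harvest at each plaque peak, and select on antigen expression, supported by RNA and titer. Use one qualified lot for both schedules. I am extrapolating from limited evidence on interfering particles, so let these checks decide.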